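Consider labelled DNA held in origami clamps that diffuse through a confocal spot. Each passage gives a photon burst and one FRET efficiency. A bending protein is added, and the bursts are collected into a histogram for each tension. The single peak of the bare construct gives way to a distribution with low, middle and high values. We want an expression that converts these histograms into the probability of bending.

Events can reflect DNA conformation, the carrier alone, or protein and carrier together. Omitting protein removes both induced bending and the joint contribution, so it cannot distinguish them. Omitting the carrier preserves bending. The deciding measurement is therefore the same labelled duplex with protein, under matched conditions.

Suppose the middle density is absent there, but persists on origami across proteins, sequences and forces, including a cut spring. We infer a background share m. With unit-area Gaussians G, the normalised histogram is

P(E) = (1 − m)[(1 − f)G_unbent + fG_bent] + mG_middle.

The outer areas share the factor (1 − m), so f = A_bent/(A_bent + A_unbent). Counting the middle as bent instead gives f + m(1 − f), an error that grows as bending becomes rare and flattens the force curve.

Overlapping components trade area, so estimate m where the outer peaks separate well, then fix it throughout. Check the residuals and vary m to test your conclusions. Middle density that occurs on the duplex, or follows force or added factors, breaks the premise and must be investigated with its area free.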